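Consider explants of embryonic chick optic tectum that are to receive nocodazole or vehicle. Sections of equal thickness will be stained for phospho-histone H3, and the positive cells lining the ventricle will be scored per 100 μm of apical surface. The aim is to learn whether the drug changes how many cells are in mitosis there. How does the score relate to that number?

With N mitoses along length L between fixed landmarks, density is D = N/L. Therefore:

N(treated)/N(vehicle) = E × D(treated)/D(vehicle), where E = L(treated)/L(vehicle).

Comparing raw densities assumes E = 1. In embryonic day 13 mouse cerebral wall slices, however, 10 μM nocodazole makes E about 1.2–1.3, lowering D roughly 20% at constant N. Labs' results differ, and that size isn't established for chick, so trace L in the matched sections you count. If E exceeds 1, use E × D(treated) as a workable one-axis correction before judging migration or mitosis.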